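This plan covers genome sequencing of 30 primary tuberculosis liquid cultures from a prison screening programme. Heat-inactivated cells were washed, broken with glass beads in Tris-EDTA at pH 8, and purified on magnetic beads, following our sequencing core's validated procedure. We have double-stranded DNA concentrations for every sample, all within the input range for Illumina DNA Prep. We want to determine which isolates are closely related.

The natural first move is to dilute each extract by its measured concentration and make libraries, and here that is correct. Concentration can mislead with DNA released by a borrowed diagnostic reagent. Xpert buffer can give high readings without usable libraries, while GenoLyse, despite its denaturing alkali, can match CTAB once precipitated and bead-cleaned. Each such reagent therefore needs testing by PCR and sequencing. Our cells were broken mechanically in Tris-EDTA under an already validated procedure. We will therefore prepare libraries directly, apply the usual quality checks and calculate pairwise SNP distances.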